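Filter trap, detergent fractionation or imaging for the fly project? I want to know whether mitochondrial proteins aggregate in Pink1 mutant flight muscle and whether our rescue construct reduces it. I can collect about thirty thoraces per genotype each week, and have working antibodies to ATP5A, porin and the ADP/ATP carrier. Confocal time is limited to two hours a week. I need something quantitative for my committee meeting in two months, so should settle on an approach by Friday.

Use detergent fractionation with westerns, which suits your antibodies and gives a percentage insoluble for each protein. Filter traps clog with muscle debris and can retain poorly solubilised membranes, so keep that for confirming SDS-resistant aggregates later.

1. Each week, process age-matched control, mutant and rescue males together, using two pools of fifteen thoraces per genotype. Include the driver in your mutant control.
2. Homogenise each pool in 150 µl cold isotonic buffer with protease inhibitors, and clear cuticle at 500 g for five minutes. Skip mitochondrial purification, which can lose damaged organelles.
3. Equalise protein to about 1 mg/ml, save an input, and add Triton X-100 to 1% for 30 minutes on ice. Sonicate half (start with eight 5-second pulses on ice), since membrane proteins like the carrier may pellet through incomplete extraction.
4. Spin both halves at 20,000 g for 20 minutes, wash each pellet, and dissolve it in 2% SDS with 8 M urea, matching the supernatant volume. Warm to 37°C, since boiling aggregates membrane proteins.
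5. Blot equal volumes and calculate pellet/(pellet + supernatant). ATP5A is your best first readout, while all three proteins shifting together should prompt an extraction check. Excess mutant pellet signal supports aggregation if it survives sonication. Otherwise, report reduced extractability.

Spend week one comparing 0.5%, 1% and 2% Triton in young and aged flies, with heated homogenate as a positive control that should still pellet after sonication. Then collect four independent replicates, starting the crosses now. Use the confocal for supporting ATP5A images, remembering that clumped Pink1 mitochondria can resemble aggregates.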